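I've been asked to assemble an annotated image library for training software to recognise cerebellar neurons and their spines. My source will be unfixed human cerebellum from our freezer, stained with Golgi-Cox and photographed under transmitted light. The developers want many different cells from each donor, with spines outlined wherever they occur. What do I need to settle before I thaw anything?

Most people would leave a jar on the bench for a month, find a beautiful dendrite and start annotating. That would tell me little about how much was missing. With this material, I'd be getting only a quarter or so of the neurons available near 0 °C. Using the 37 °C incubator would be worse for spine labels, since spines hardly stain there. I could end up teaching the software that spiny dendrites are smooth.

So the library depends first on impregnation temperature. I'll put thawed 3 mm slabs into potassium dichromate, potassium chromate and mercuric chloride, each at 1%, with full precautions for toxic reagents. The covered jar will sit in ice water in the dark, getting fresh solution on days 1, 8, 15, 22 and 28.

The developers may want images by day 15, but stopping then would sacrifice spines and branches. I'll also lose about 15% of maximum visible reach compared with the bench, which matters little for their purpose. I'm booking the ice bath for all 30 days.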